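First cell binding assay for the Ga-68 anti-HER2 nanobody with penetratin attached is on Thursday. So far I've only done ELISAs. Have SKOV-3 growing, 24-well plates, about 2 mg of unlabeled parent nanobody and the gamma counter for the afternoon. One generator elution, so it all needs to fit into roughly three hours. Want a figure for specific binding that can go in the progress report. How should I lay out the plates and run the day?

Run SKOV-3 and HER2-negative cells, each with and without parent block, on ice to limit uptake. The parent may also displace some nonspecific binding of a penetratin conjugate. That's uncertain on ice, so borrow a HER2 knockout or MDA-MB-468 to check.

Seed 100,000 cells per well on Tuesday. On each of two plates, use one row each for total binding, blocked and cell counts (three wells per line), and one without cells for plastic binding. Run one plate at 5 nM and the other at 20 nM as insurance against low counts.

While labeling, chill the plates and change to 250 µL of cold HEPES-buffered medium with 1% BSA, including 10 µM parent in the blocked wells (about 0.5 mg altogether). Check radiochemical purity, aiming for 95%, and dilute in low-binding tubes. At around 45 minutes, add 250 µL of double-strength tracer and incubate for an hour. Wash three times quickly with cold PBS, pipetting down the wall, then lyse in 1 M NaOH for five minutes. That leaves nearly an hour to count, including three standards of each dose. Decay-correct everything to one time, since you lose 1% a minute.

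Plot total and blocked as percent of added activity per 100,000 cells, showing individual wells. Estimate specific binding as the drop with blocking on SKOV-3 minus any drop on negative cells, calling it approximate if the blocked values differ. Without negative cells, report only "blockable binding". Partial blocking wouldn't be surprising. If there's almost none, test labeled parent next to separate penetratin stickiness from an assay problem. Rehearse the washes on spare cells on Wednesday.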